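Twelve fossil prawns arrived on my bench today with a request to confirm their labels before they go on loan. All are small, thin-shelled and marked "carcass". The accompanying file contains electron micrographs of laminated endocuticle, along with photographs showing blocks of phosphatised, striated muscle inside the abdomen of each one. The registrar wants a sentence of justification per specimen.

Is there any reason to doubt these labels? There would be if they depended on the cuticle alone. A thin-shelled prawn can leave a moult with fully laminated endocuticle, so I would have to call such a specimen indeterminate.

Here, though, every abdomen contains muscle. A prawn takes its muscle with it when it sheds, which means these are dead animals and the labels are right.

I will do the ordinary loan check. I will match each specimen number to its photographs, find the muscle blocks under the binocular microscope, and note which segments hold them. Emission spectra are for bodies that appear empty, so I have no need to book the spectrometer. Nor do I need to survey how often these beds preserve soft tissue, because that matters only when arguing from its absence. Even a missing carapace would leave the assignments unchanged.

Each record will read, "This specimen is a carcass, as shown by phosphatised muscle within the pleon." The lamination can stay in the description, and I can sign the form.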